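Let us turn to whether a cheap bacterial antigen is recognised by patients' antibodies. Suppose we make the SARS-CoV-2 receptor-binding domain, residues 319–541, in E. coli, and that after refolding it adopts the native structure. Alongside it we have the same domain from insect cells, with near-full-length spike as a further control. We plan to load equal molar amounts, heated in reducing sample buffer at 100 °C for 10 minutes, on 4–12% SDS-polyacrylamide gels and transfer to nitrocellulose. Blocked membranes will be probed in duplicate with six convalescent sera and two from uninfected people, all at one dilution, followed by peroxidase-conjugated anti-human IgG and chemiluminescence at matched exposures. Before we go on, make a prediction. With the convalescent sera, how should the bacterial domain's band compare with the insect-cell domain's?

It helps to follow each protein to the point where it meets the serum. Both start folded, with the same sequence, and the insect-cell version also carries glycans at N331 and N343. Boiling in SDS and reductant then unfolds both and breaks the four disulfides that hold the domain together. Whatever your refolding achieved is lost in that tube. Some local structure may return on nitrocellulose, but little of the native, disulfide-bonded surface is likely to.

This matters because most convalescent antibodies against this domain recognise conformational epitopes. They will largely be poured off with the serum and washes. The peroxidase signal will come from the minority that bind unfolded stretches of sequence, which the two proteins share.

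Could the glycans still separate them? They would have to create or mask a large share of the remaining epitopes, which is unlikely with two sites near one end. Known glycan-contacting antibodies generally need the fold too. Some people have antibodies to insect-type sugars, but these should also be able to show up in uninfected sera. Transfer losses should be similar for proteins so close in size, and a total-protein stain will confirm that.

I therefore predict bands of broadly similar intensity, both probably weak, and perhaps absent with some sera. The bacterial band should run near 25 kDa, plus any tag, with the insect-cell band a few kilodaltons higher and more diffuse. Spike may look much stronger because it offers many more linear epitopes, notably in S2, and the uninfected sera should be essentially blank.

That match would not show that the cheap antigen is equally good, since a misfolded preparation would give the same band. Nor would a faint band condemn it. To answer your real question, titrate the sera against both unheated, unreduced proteins by ELISA, with reduced and alkylated samples alongside.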